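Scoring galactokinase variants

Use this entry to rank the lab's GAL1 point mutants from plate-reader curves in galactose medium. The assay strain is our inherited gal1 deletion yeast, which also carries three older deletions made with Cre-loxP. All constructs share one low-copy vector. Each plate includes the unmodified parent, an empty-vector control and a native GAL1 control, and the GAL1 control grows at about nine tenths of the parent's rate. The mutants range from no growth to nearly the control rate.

The standard practice is to score mutants against the native-gene control, which misleads when a damaged background restricts good and mediocre enzymes to the same slow growth. That would leave the GAL1 control well short of the parent. Ours comes close to it, so use the existing strain and score as usual.

1. Start replicate cultures from matched precultures, because carbon-source history affects how quickly cells adapt to galactose.
2. Confirm that the empty-vector wells fail to grow, since growth there suggests carried-over sugar or contamination.
3. Subtract the medium blank and fit ln(OD) against time over exponential growth only. Including the lag or plateau would underestimate the rate.
4. Divide each mutant's slope by the GAL1 slope from the same plate, which reduces variation between runs.
5. Rank the mean ratios and show their spread, so that small chance differences are not read as real.
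6. Assay extracts if a tie near the top matters, because even healthy cells stop growing faster once they have enough galactokinase.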